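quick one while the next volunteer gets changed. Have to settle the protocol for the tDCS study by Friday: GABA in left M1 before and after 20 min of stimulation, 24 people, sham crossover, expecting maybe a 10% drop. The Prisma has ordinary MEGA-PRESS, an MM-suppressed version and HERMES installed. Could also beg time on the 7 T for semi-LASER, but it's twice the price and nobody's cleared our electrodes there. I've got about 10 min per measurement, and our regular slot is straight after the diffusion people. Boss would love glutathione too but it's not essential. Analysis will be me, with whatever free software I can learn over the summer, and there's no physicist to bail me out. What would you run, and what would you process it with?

I'd run ordinary MEGA-PRESS on the Prisma and process it in Gannet. Your slot decides it: gradients cooling after diffusion cause frequency drift, which ordinary GABA+ editing tolerates best.

- Use TE 68 ms, TR 2 s, editing at 1.9 and 7.5 ppm and 288 transients (9.6 minutes), plus eight unsuppressed water transients.
- Centre a 3 cm cube on the hand knob, clear of the scalp, using a T1 image. Save screenshots for the second visit.
- Ask to go before diffusion. Otherwise, spend the first 30 minutes on setup and anatomy. Reset the frequency before each measurement and enable frequency updating if available.
- Stimulate in the bore if your kit is approved for it, so nobody needs repositioning. Counterbalance sessions, a week apart at the same time of day.
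- Export TWIX files every session, since you need individual transients for alignment and raw data soon get overwritten.

Gannet is quick to learn and handles tissue correction with SPM. It's free but needs MATLAB, so use FSL-MRS if you have no licence. Make water-referenced GABA+ primary, check it against creatine, and test the change under active against the change under sham.

MM suppression is too sensitive to drift for your slot. HERMES would be worthwhile if glutathione were essential, but it costs GABA precision you can't spare. Skip the 7 T, given uncleared electrodes and no physicist.

Power is tight. With an 8% CV per measurement and independent errors, 24 people give you about 80% power for a 10% drop in GABA+. If your 10% means GABA itself, macromolecules dilute it to roughly 5%, and you'd be underpowered. Before Friday, try back-to-back measurements on two or three people in your real slot with electrodes on. If drift exceeds about 10 Hz per run, push for another slot.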